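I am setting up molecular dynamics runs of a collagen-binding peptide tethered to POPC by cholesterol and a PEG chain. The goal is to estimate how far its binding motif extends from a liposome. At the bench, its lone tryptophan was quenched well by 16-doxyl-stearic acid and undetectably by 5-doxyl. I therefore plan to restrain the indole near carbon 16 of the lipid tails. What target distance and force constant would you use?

Leave that restraint out, because these data supply no distance. A tryptophan among the tails would normally feel both probes. Yours may be in water, quenched by 16-doxyl groups that swing up to the interface. Restraining it in the core could drag it 1–2 nm too deep and distort the very reach you want to predict. Choose the starting geometry as follows.

1. Test access from water. Excite at 290 nm and add acrylamide to peptide alone and to peptide with liposomes. Fit I₀/I = 1 + Ksv[Q], where I₀/I is unquenched over quenched intensity and [Q] is acrylamide concentration. Expect a surface residue to keep roughly 60–100% of its quenching constant Ksv, and a buried one far less. Run untagged peptide too, because Ksv can fall by about a third without binding.

2. Overlay the spectra with and without liposomes. Brighter, blue-shifted emission suggests burial. A peak around 350 nm, steady intensity or a red shift suggests exposure. Anchoring can even uncover a tryptophan that was shielded in aggregates.

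3. Show that the peptide binds, or its exposure tells you nothing about the membrane. Titrate it into di-8-ANEPPS liposomes and read the 455/525 nm excitation ratio R at 670 nm emission. Fit R/R₀ = 1 + A[P]/(Kd + [P]), with R₀ the starting ratio, [P] the peptide concentration, A the limiting fractional change and Kd the apparent dissociation constant.

4. Build the model. For bound, accessible peptide, insert the cholesterol and start the indole unrestrained at or just above the headgroups. Start it buried only if strong protection and the spectra both call for that.

If you must run now, describe surface placement as a working model with depth undetermined. The evidence for this interpretation is narrow, and the probe's upward movement is inferred. It also does not fully explain the missing 5-doxyl response, so check that both probes entered your liposomes.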